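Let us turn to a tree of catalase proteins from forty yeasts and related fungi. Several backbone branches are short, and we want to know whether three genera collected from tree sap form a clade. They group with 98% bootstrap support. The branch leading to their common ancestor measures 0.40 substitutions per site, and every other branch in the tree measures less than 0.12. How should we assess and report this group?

Recall when a well-supported group can be a collection of leftovers. If internal branches are short, few changes record the true branching order. Faster lineages can then attract each other, and the slowest sequences end up together because they retain ancestral residues. Such a group typically sits on a very short stem, since its members share little that is new. That is when you would rank divergence independently of the tree, strip away the most divergent sequences in rounds, and ask whether slowness predicts membership.

Now look at our stem. At 0.40, it is more than three times the length of any other branch. These genera share many residues that separate them from everything else, and there are no long branches outside the group to draw their relatives away. The short backbone branches concern other relationships. We have no reason to run the repeated ranking for this clade, and the ordinary checks will do.

First, inspect the alignment. Confirm that the residues distinguishing the group lie in well-aligned regions, and that you are comparing orthologs, since fungi often carry several catalases.

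Second, compare each sequence's amino acid composition with the mean by chi-square, to look for a shared compositional bias.

Third, check that the members are not individually long branches that might attract each other. Our terminal lengths raise no such concern.

Fourth, remove the fastest taxa, try a different outgroup, and rebuild the tree to see whether the group persists.

Fifth, repeat the analysis under another well-fitting substitution model, and compare likelihood and Bayesian support.

If the group holds, report it as a well-supported clade in the catalase tree, giving its stem length and the checks performed. Accept it provisionally as a relationship among the organisms, because one gene's history can differ from theirs, and look for agreement from other genes or shared introns. Any claim about those short backbone branches would need its own assessment.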